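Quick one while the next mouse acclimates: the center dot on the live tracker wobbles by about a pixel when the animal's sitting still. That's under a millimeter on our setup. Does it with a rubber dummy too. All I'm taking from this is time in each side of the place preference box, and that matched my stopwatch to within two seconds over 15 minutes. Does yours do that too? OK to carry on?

Yes, carry on. A pixel of wobble is normal in video tracking, because camera noise slightly changes the detected outline from frame to frame. Seeing it with the dummy fits that explanation.

It could only affect side assignment when the mouse is right on the dividing line, and agreement within two seconds over 15 minutes is plenty for place preference. Keep the settings as they are and run the next mouse.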